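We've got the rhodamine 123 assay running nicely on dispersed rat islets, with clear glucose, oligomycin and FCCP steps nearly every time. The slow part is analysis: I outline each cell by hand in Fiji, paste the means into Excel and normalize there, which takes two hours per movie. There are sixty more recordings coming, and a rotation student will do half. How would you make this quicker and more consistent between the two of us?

I'd use one shared Fiji macro for measuring and an R or Python script for normalizing.

1. Correct drift with StackReg, then average the baseline frames.
2. Segment that image with a blur, automatic threshold, watershed and Analyze Particles. Switch to Cellpose if touching cells merge.
3. Add nuclear regions that stay free of mitochondria on a maximum projection over time (record at about 60×). Oligomycin can dim mitochondria and mimic hyperpolarization in whole-cell means, whereas nuclei track cytosolic dye.
4. Check the outlines by eye, save them, and export Multi Measure results with a background region.
5. Have the script subtract background, normalize to baseline and calculate each step from logged addition times.
6. Agree exclusions beforehand, such as detachment or no FCCP response.

Expect roughly ten minutes per movie. Before starting the sixty, both analyse the same three movies you've already done by hand, comparing with each other and your old numbers. The dimming is uncertain in primary cells, so check: if oligomycin lowers only the whole-cell trace, use the nuclear one. Then lock the settings.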